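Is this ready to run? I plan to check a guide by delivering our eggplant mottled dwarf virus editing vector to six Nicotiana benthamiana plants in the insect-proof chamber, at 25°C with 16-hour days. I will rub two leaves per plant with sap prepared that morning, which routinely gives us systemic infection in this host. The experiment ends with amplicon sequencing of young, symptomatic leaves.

Sap can lose infectivity in storage, but yours will be fresh.

An editing measurement depends on delivery as well as on the guide, so a host that admits the vector poorly can make a good guide look weak. Tobacco is such a host, being hard to inoculate by rubbing. It is best grafted as the rootstock and reached through a healed N. benthamiana scion, which yields around threefold more editing than putting tobacco on top. Its regenerants are then edited at about half the leaf rate, apparently because infected cells regenerate badly.

The detour is needed only when direct entry fails. Your host takes the vector reliably from sap, and the leaf is your endpoint. Go ahead without grafting: rub, rinse, wait for systemic symptoms, and report indel reads as a fraction of total reads.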